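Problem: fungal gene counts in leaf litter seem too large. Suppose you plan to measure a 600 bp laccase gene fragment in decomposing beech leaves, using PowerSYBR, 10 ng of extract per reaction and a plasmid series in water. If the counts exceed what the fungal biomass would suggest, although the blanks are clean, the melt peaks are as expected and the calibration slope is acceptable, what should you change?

Counts like these arise when samples amplify more efficiently than the standards used to interpret them. In long-amplicon PowerSYBR reactions, low total DNA depresses efficiency. The plasmid wells lag, the DNA-rich extracts gain on them each cycle, and the calibration reports that gain as extra starting copies. The slope describes only the standards, so it can pass regardless.

Supply non-target DNA to every well. Make sure the laccase primers do not match pUC19, and add it to the whole master mix at 0.05 ng/µL final. This largely closes the efficiency gap and reduces the overestimate. Stay at or below 0.1 ng/µL, since more gives artifactual efficiencies above 100%.

Extracts can still read about threefold high against a circular standard. Linearizing it is the first thing to try for that excess, although the remedy is untested.

Repeat the plate with carrier in standards, extracts and blanks. Expect the standards' per-well efficiencies to rise toward those of the extracts, and replace the earlier counts with the lower ones from this run.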